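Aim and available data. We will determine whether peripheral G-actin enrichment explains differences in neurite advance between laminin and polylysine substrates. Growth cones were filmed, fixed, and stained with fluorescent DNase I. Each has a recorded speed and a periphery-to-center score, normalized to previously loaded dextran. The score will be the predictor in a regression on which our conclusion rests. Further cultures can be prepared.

Because mitochondria and pointed ends also capture DNase I, scores could differ without monomer differing. For each substrate, we will therefore compare fixed-first cultures with sisters extracted alive before fixation (1% Triton X-100, stabilizing buffer, 3–5 minutes). Regional residuals will be calculated as extracted divided by fixed-first mean DNase I intensity, identically imaged, background-subtracted, and without dextran normalization.

A larger central residual, which we tentatively expect, would suggest understated enrichment, whereas a larger peripheral one could create false enrichment. If residual patterns differ between substrates, we will not attribute the regression result to monomer alone.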